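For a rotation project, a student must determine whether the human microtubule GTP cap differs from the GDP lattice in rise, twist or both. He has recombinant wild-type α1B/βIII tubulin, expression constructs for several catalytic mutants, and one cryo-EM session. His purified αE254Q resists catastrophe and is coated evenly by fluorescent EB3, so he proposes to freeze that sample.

**Question 1. What would his proposed sample get wrong?**

It would probably halve the expansion, giving around 0.8 Å instead of 1.7 Å. Stability and even coating do not establish resemblance to a cap, and pure αE254Q betrays itself through curvature and excessive growth and nucleation rates.

**Question 2. What should go on the grid instead?**

He should blend approximately 20% αE254Q with 80% αE254N, using 10 µM tubulin and 1 mM GTP. After measuring plus-end speeds over 5–30% Q, he should read the wild-type match from a saturating exponential fit. The blend must grow straight, bind EB3 evenly, and pass independent comparisons with wild type for nucleation, persistence length and protofilament number.

**Question 3. How should he measure its geometry?**

He needs unsymmetrized maps of bare, 13-protofilament microtubules, because EB3 shifts both quantities. He should anticipate a rise around 83.2 Å, compared with GDP's 81.5 Å, and essentially unchanged twist. His report must attribute these values to a mimic, as the native cap remains unresolved at high resolution.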